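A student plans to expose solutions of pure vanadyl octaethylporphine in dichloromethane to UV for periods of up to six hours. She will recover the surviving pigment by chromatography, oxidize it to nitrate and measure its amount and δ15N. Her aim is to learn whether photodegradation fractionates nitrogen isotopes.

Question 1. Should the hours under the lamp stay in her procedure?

Answer 1. She should keep the exposures exactly as planned. Lamp time is open to question when its only purpose is to prepare pigment for oxidation. In that role it is dispensable for pure vanadyl octaethylporphine, which yields nearly all its nitrogen as nitrate in 0.05 M K2S2O8 and 0.5 M NaOH alone. Other pigments and natural extracts keep a 6 h pretreatment until splits run with and without it agree in yield and δ15N. Here, however, light drives the reaction being studied, and removing it would remove the experiment.

Question 2. How should she prepare and measure the samples?

Answer 2. She dispenses equal portions of one stock into quartz tubes with equal solvent volumes, sets aside time-zero portions and wraps dark controls in foil. After each exposure, she isolates the intact pigment, collecting its entire peak. This separation matters greatly, because digesting pigment and products together would recombine their nitrogen and conceal fractionation.

She dries each fraction under high-purity N2 and adds oxidant containing, per 100 mL, 2.0 g NaOH and 1.35 g recrystallized K2S2O8. She autoclaves the vials, with 55 min at 120°C as her initial choice, then measures nitrate and δ15N. Blanks accompany every stage. Exposure and chromatography solvents supply about 0.13 nmol N per mL, which counts most when little pigment survives.

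Question 3. How will the measurements answer her question?

Answer 3. She subtracts the blank nitrogen and corrects δ15N by isotope mass balance. The surviving fraction F is the corrected nitrate amount divided by its time-zero value. For a constant isotope effect, δ ≈ δ0 + ε ln F, so the slope of δ against ln F estimates the enrichment factor ε. The dark controls show whether handling alone changes either measurement. Because the fit needs a wide range of F, she should run the full exposure series.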